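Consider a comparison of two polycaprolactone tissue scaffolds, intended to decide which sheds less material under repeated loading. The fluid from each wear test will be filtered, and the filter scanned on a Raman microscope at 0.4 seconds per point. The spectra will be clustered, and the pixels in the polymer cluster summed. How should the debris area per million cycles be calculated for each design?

The wear figure is only as good as the particle outlines behind it. With polylactide, fast clustered maps miss about half the particles that optical targeting identifies and return much less area. Weak spectra at the edges are probably responsible, although coarse spacing could also contribute. Either way, outlines are better taken from a photograph.

Filter little enough fluid that fragments lie apart, hold the filter flat, and image it in darkfield with the smallest fragment of interest covering more than 50 pixels. Outline the fragments with an adaptive threshold tuned against hand-marked images. Collect about 20 seconds of Raman signal near each centre and match it to a library, listing failures as unidentified. Sum the confirmed polycaprolactone areas, divide by the fraction of the fluid's debris examined, and divide again by the cycles in millions to estimate wear.

Laboratories disagree about the shortfall, and polycaprolactone may behave differently, so run both procedures on a few fields from each scaffold. Unless they agree well enough to resolve the difference you care about, rank the scaffolds by optical area.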